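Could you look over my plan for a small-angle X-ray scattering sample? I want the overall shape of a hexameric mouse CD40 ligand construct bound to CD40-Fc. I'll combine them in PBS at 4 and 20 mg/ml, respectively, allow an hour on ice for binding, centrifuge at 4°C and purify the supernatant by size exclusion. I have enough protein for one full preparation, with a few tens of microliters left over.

Spend the leftovers on a temperature test first. A concentrated multivalent ligand and an Fc-fusion receptor can form a precipitate in the cold that dissolves on warming. Whether your pair does so is unknown, but if it does, your spin could remove the very complex you want.

Prepare a small mixture at the planned concentrations in PBS, plus a tube of each protein alone. Chill all three for an hour and inspect them. Then bring them to room temperature without adding buffer, so that you can tell warming apart from dilution.

If a protein precipitates by itself, fix its buffer or concentration first. If every tube stays clear, use your original plan. If the mixture clouds and remains cloudy when warm, try dilution, more CD40-Fc or a monovalent binder.

If the mixture clouds and then clears, incubate and spin the full batch cold, saving both fractions. Dissolve the pellet in room-temperature PBS and keep it off ice. Run the column at room temperature, and take the peak ahead of free CD40-Fc forward for scattering.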